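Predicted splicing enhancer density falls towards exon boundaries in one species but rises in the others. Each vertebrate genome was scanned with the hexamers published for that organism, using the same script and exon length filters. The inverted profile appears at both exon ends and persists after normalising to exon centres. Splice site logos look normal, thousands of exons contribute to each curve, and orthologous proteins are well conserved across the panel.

My best bet is the odd species' hexamer list. It's the main input that changes between runs besides the genome, and normal logos and conserved proteins argue against bad coordinates or annotation. Is it zebrafish? Its RESCUE-ESE list is mostly C-rich and A-poor and favours amino acids avoided near exon boundaries, although those boundaries resemble mammalian ones. That could invert a profile, and normalising to exon centres won't fix it.

The quickest test is a swap. Scan that species with a list that behaves normally, and scan a normal species with the suspect list. If the inversion follows the list, compare the base composition of its shared and species-specific motifs. Typical enhancer sets are rich in purines, especially A, so a C-rich list is suspicious. Shuffle the letters within each hexamer and rescan. If the shuffled sets also decline, you're largely measuring composition.

Then check without motifs by regressing each amino acid's frequency on distance from the boundary over codons 2 to 34, using each exon half separately. Amino acids whose codons are overrepresented in a sound list should tend to have negative slopes. If the slopes agree across species but one list shows the opposite relationship, distrust that list.

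Also check the original supplement's legend, motif count and score direction, and compare overlap with the other lists, both as written and reverse complemented. The file could contain silencers, intronic enhancers, a background set or reverse complements, or a whole scored table read without its cutoff.

If the inversion stays with the genome whichever list you use, plot base composition by position and repeat on orthologous internal coding exons, matched for length and GC. Check that the logos came from the very sequences you scanned, and that terminal exons and UTRs were excluded, since identical length filters can admit different exon populations from different annotations.

For the final comparison, I'd scan all species with both the human list and the shared motifs, provided they pass the amino acid check, and show the published lists and shuffled controls as sensitivity analyses. Deriving every list by the same method is no guarantee. Report the unusual motifs separately, since they could be artefacts or real enhancers with a specialised role. I'd only consider a biological reversal if it survived those controls and appeared in a close relative.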